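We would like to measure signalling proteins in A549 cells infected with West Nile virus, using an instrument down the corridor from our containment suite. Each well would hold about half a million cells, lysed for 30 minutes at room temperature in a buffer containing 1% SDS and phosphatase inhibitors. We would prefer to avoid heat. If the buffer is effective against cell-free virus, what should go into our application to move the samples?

Your application needs evidence from the infected cells themselves. With hantaviruses in Vero E6 monolayers, unheated 1% SDS can leave infectious virus despite passing against free virus, and the cause is unknown. That does not establish a failure with West Nile virus in A549 cells, but it is a risk you should test for inside containment.

First, settle the buffer. I would try 0.5% NP-40 substitute for 30 minutes at room temperature after removing the medium. At 100 µl per roughly 240,000 Vero E6 cells, it leaves Tula, Andes and Hantaan viruses undetectable. It is only a candidate for your virus, heavier cell load and additives, and you should confirm that your instrument's assay works with it.

Second, apply your exact protocol to the heaviest infected sample you will ever harvest, in triplicate. Getting this sample right matters most, as neither a virus stock nor a sparse well can stand in for it.

Third, remove the detergent. Two rounds of 100-kDa ultrafiltration, giving about 25,000-fold dilution, are a reasonable starting recipe. Take PBS-treated infected cells through the same process to check recovery. Add a little virus to processed uninfected lysate as well, to find out whether residual reagent suppresses growth.

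Fourth, culture the retained material on fresh permissive cells and assay the supernatant for infectious virus. The hantavirus recipe uses about 240,000 cells, 7–9 days and an immuno-plaque assay, so adapt the timing and readout to your virus. Passage all negatives further, and set aside over two weeks.

Finally, score it as pass or fail, because survivors multiply. Both controls must grow virus, and no treated replicate may do so. If one does, try another reagent or whatever heat your assay tolerates, then repeat the test.

Apply with a pass for your exact conditions, and keep the lysates in the suite until approval arrives.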